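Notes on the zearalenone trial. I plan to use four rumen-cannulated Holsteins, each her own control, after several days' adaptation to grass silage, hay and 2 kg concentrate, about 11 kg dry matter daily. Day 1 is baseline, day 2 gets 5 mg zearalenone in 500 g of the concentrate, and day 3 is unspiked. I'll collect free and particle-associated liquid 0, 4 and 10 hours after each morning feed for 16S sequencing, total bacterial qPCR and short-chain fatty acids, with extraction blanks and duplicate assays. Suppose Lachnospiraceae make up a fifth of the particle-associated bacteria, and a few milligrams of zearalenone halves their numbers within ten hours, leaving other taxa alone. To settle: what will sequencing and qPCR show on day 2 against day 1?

Consider what a Lachnospiraceae cell on a piece of silage has met before you dose. Ordinary feed can contain zearalenone, so it may already have had some exposure. To receive 5 mg a day from 11 kg of dry matter, however, the cow would need a whole ration averaging about 450 µg/kg. Sound grass silage and hay with a little concentrate are more likely to contain tens of µg/kg or less, giving roughly a few tenths of a milligram daily. Your single dose should be far above that. Keep a feed sample for assay, but I would not expect background exposure to mask the effect.

The cell also experiences a daily cycle of fresh substrate, falling pH and recovery. Comparing the same hours on an unchanged ration largely cancels this. On day 2, the zero-hour sample precedes any effect, the four-hour sample may catch it developing, and the ten-hour sample should contain the full loss. If cells are killed, their DNA could linger and soften the early difference, but free DNA degrades quickly in the rumen, and you are supposing that their numbers really have halved by ten hours.

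For the measurement, start with 100 bacteria, of which 20 are Lachnospiraceae. Losing ten leaves ten out of 90, assuming broadly similar 16S copy numbers.

At ten hours on day 2, sequencing of the particle-associated fraction should therefore show Lachnospiraceae falling from about 20% to about 11%, with a smaller or absent fall at four hours and none at zero. Every other taxon's share will rise by about a ninth without any growth. Total qPCR should fall by about 10%, which is only 0.15 cycles or 0.05 log units, so it will probably look unchanged. That flat total is fully consistent with the selective loss. The free liquid will shift according to its own Lachnospiraceae share, if those cells are equally sensitive.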